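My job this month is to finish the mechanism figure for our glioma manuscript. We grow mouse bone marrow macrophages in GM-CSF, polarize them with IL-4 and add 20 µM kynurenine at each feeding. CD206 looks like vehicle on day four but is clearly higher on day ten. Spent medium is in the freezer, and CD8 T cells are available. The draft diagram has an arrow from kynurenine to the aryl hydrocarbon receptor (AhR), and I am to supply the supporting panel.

The ten-day wait is what stands out. AhR switches on its target genes within hours, so this lag makes me wonder whether something has to accumulate. Macrophages carry kynurenine 3-monooxygenase (KMO), kynureninase and 3-hydroxyanthranilate dioxygenase, which together yield quinolinate. A panel showing AhR activation could be perfectly correct and still fail to explain CD206. Here is my order of work.

1. I will set up vehicle and equimolar kynurenine, quinolinate and NAD+, with readings on days four, seven and ten. I expect quinolinate to lead and NAD+, further downstream, to do nothing.

2. The frozen medium goes for mass spectrometry, followed by isotope tracing in fresh cells and medium to fix the harvest times. I will grow glioma cells separately and transfer their medium to macrophages, since the tumor may supply kynurenine while macrophages finish the job.

3. The central panel will cross vehicle, kynurenine and quinolinate with the KMO inhibitor UPF648, or with kynureninase knockout. To claim conversion, I need to see quinolinate production drop, kynurenine lose its activity and supplied quinolinate keep working. That last arm shows that blocked cells can still respond.

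4. I will check CD8 proliferation too, titrating from about 5:1 T cells to macrophages so that control suppression is slight.

5. Then I will ask whether NMDA copies quinolinate, whether the pair does little more than either alone, and whether receptor antagonism or knockdown abolishes the response. Knockdown matters because the existing receptor evidence is mostly pharmacological. I will also blot for Foxo1 phosphorylation, Foxo1 loss and PPARγ.

For now, I will redraw the diagram through released quinolinate, NMDA receptors, Foxo1 and PPARγ, and label it as proposed. None of this excludes some role for AhR. If I find no quinolinate, or a confirmed block leaves the response intact, direct signaling and other branches move to the front.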